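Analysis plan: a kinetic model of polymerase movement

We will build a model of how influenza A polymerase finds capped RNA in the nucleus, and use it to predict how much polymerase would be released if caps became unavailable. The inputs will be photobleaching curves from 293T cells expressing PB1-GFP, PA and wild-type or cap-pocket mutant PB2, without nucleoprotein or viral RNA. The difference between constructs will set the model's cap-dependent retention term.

Mutant eligibility will be settled before fitting, because the model would assign every lost interaction to caps. For one or more influenza A polymerases in these cells, F363A assembles normally but loses most association with RNA polymerase II (Pol II) and moves about fourfold faster. Assembly is therefore an insufficient criterion.

We will purify complexes through affinity-tagged PB1 at 42 h, with wild-type and mock controls, and blot for PB2 and serine-5-phosphorylated Pol II. A reduction in either will exclude that mutant and prompt testing of an independent one.

Remaining mutants must show loss of function against wild type in both a direct cap-binding assay and a minigenome reporter. F404A has normal assembly, Pol II association and mobility where F363A does not, but it is fully active in a cap-dependent reporter in another strain. We will not set retention to zero on the strength of an unverified F404A construct.

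Imaging will take place 24 h after transfection. We will bleach 1.4 µm² and record five pre-bleach and 70 post-bleach frames, 0.39 s apart. Normalised recovery will be analysed for about 30 cells per condition across three transfections, with PB1-GFP plus PA as the fast reference.

As benchmarks, we expect apparent diffusion coefficients near 0.9 µm²/s for that dimer, 0.5 for F363A and 0.1 for wild type or F404A, though our strain could differ. Recovery curves cannot separate a fast trimer from a dimer lacking PB2, so assembly will be judged from the blot.

Only mutants that retain both proteins and lose both activities will enter the fit. If none qualifies, we will report the mobilities descriptively and withhold the prediction of release.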